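A splice-site mutation is meant to turn an intron-containing fluorescent reporter into a dark control. With strong surrounding sequence, though, changing one essential base leaves many cells lit, probably because abundant plasmid compensates for poor splicing.

The C450A mutation is likewise meant to blind the light sensor AsLOV2. Hours of blue light can switch it anyway, probably by chemically reducing its pigment. Both controls seem to share a weakness: enough input can probably overcome a small defect.

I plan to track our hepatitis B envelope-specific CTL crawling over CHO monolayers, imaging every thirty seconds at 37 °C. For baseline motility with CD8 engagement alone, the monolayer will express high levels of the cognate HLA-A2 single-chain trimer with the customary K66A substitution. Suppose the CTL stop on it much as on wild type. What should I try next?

My baseline also pits one small defect against a large input, so a surviving fraction of function could dominate. K66A matches the altered base or residue, and a carpet of trimer matches the excess plasmid or light. Recognition makes T cells stop, so I might wrongly decide that CD8 alone arrests them.

I'd replace the mutant first. K66A leaves this line activatable and can lower expression even of a peptide-tethered construct. Several other helix substitutions also fail, whereas V152E silences both this line and a Gag-specific TCR, something no analogy would tell me. I'll select V152E clones matching wild-type density, require CD107a, IFN-γ and TNF at untransfected background after three hours, and then repeat the imaging.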